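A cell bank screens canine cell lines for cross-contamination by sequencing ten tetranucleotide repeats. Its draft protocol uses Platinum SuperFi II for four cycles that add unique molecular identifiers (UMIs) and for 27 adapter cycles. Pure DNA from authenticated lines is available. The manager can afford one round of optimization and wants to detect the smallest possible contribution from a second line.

**1. What should be tested first, and why?**

Compare barcoding polymerases on the same pure DNAs while keeping the adapter enzyme constant. Slippage creates stutter, usually one repeat short, which can conceal a contaminating allele. Neither proofreading nor a DNA-binding domain reliably predicts it. SuperFi II and Phusion Hot Start II have both features, yet SuperFi II may give about double the stutter. Counting cycles also misleads, since putting Phusion into barcoding can roughly halve raw stutter, while putting it into the much longer adapter PCR tends to help less.

**2. How is the comparison set up and scored?**

Make Phusion the first candidate. In 10 µL, combine 0.1 U enzyme, its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA. Run four cycles, annealing for six minutes near 59 °C. Give other candidates their own buffers.

Check what share of reads is assigned to the repeats, because some enzymes perform poorly when enzyme and primers are so scarce. For every locus, count reads one repeat short, reads one repeat long and other erroneous reads, and divide each count by all assigned reads. Recalculate after UMI consensus, requiring three reads per family. Then examine families with an incorrect consensus. If none of their reads shows the true allele, barcoding is the likely source.

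**3. Could consensus make the choice unimportant, and what remains to be done?**

It cannot, because an early slip can take over a family. Expect consensus to remove about two thirds of stutter with either enzyme, leaving their ratio similar. Once barcoding is settled, tune the adapter enzyme for a smaller gain. Set stutter thresholds with the final reagents, and measure them again for any new enzyme or lot. Evidence for the twofold gap is limited, and cycling or repeat length may alter it, so the bank needs its own values.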